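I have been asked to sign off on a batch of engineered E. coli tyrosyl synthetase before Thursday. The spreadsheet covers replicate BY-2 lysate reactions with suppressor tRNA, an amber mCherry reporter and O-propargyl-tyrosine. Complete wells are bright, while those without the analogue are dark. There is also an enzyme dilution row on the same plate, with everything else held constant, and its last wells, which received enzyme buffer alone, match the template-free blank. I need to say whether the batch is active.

First I look at what happens with analogue and tRNA present but no enzyme added. BY-2 lysate can suppress amber codons that way with 4-azido-phenylalanine, probably using its own synthetases, which lets a dead batch look convincing. Here the substrate is the propargyl compound, and the end of the dilution row is already at background. There is no detectable host contribution on this plate.

I will therefore subtract the blank and compare wells with and without analogue as usual. The difference is clear across replicates, so I can sign off.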